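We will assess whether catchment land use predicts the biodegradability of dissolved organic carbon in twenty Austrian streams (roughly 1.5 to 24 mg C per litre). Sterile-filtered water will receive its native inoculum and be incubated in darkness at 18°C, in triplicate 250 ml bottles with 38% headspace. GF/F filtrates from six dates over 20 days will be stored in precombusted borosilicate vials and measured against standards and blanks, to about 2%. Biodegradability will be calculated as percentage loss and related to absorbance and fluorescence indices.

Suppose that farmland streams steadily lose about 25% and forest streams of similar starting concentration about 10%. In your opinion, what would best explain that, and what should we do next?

Carbon leaving your dissolved pool can become CO₂, enter cells, stick to glass or form flocs caught on the GF/F filter. Respiration and growth both count as biological use, while small bacteria passing the filter make the estimate slightly conservative. Oxygen should not limit either process, since the headspace holds roughly 25 mg against a demand of about 2.5 mg at most.

Could the other losses create the contrast? At 10 mg/L, they would have to remove an extra 1.5 mg/L specifically from farmland water. Darkness excludes photolysis, initial filtration removes most sorbing particles, and wall sorption tends to level off early. Flocculation should, if anything, favour humic forest water. In the vials, surviving bacteria could continue consuming carbon, so acidify and refrigerate the filtrates, and purge inorganic carbon before analysis. Measurement error of roughly three percentage points per loss estimate cannot plausibly explain a steady fifteen-point gap.

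The more serious ambiguity is biological. Each water brings its own nutrients and inoculum, so farmland microbes may consume more because they have more nitrogen and phosphorus, even with similar carbon.

I would read the difference as real microbial consumption, most likely because farmland supplies fresher, less aromatic, more protein-rich material, perhaps helped by nutrients. Check whether loss rises with protein-like fluorescence and falls with specific UV absorbance. Then incubate a concentration-matched subset with native or common inoculum, with and without added nitrogen and phosphorus. A gap that persists with common inoculum and ample nutrients supports carbon composition, while one that closes implicates whichever factor you equalised.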